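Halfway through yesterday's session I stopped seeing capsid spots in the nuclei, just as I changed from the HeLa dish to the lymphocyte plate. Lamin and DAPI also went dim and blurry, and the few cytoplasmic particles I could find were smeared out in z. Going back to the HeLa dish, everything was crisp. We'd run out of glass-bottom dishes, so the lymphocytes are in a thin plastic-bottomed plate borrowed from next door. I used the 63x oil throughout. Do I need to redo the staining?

Not yet. The plastic bottom is the likely culprit. Your 63x oil objective is corrected for 0.17 mm glass, and plastic of the wrong thickness or refractive index dims everything and stretches it in z. Faint nuclear capsid spots vanish first. Failed antibody staining wouldn't blur DAPI, and the crisp HeLa dish clears the microscope.

Get the cells onto #1.5 glass. If they're loose or lift with gentle pipetting, settle them on a poly-L-lysine coverslip for 30 minutes, or cytospin them, and mount. If they're stuck down, you can cut out the well bottom, mount a coverslip over the cells and image through the glass. Try one well first, and keep the rest in PBS, dark, at 4°C. Sharp lamin will confirm the diagnosis.

Before moving anything, try fresh oil and check that the plate sits flat, since a bubble or a skirt catching the objective can look similar. A water objective with a correction collar may also rescue the plate, though I wouldn't compare those intensities with your HeLa data.

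If none of that works, repeat on ordinary coated coverslips in a 24-well plate, so you needn't wait for dishes. Either way, leave yesterday's lymphocyte images out of the analysis, because the missing spots aren't evidence of failed nuclear entry.

If lamin sharpens but nuclear capsid stays missing, CPSF6 may be masking it. T cells can need both PF74 before fixation (15 µM, up to 2 hours) and ice-cold methanol afterward (10 minutes), whereas either suffices in HeLa. PF74 can move and open capsids, so keep DMSO wells for spot counts, location and integrity.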